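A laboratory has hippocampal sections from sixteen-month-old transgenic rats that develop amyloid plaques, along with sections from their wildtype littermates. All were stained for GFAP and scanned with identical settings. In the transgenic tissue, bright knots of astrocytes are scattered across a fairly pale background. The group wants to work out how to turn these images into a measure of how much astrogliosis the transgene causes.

The pale tissue between the knots matters as much as the knots themselves. Astrocytes beside plaques gain GFAP, while those farther away may lose it.

Let clusters occupy a fraction f of a region, with stained fraction c inside them and b elsewhere. Total coverage is then T = fc + (1 − f)b. Subtracting wildtype coverage w gives

T − w = f(c − w) − (1 − f)(w − b).

When f is small, a modest background loss can outweigh a strong local gain, so a rat with obvious gliosis can score below wildtype. We therefore need fc separately. Because clusters form large connected objects, a size filter approximates it. Because f and b vary between layers, we also need regional values. The procedure follows from this.

1. In seven or eight matched sections per rat, outline the hippocampus, dentate gyrus, cornu ammonis and stratum lacunosum-moleculare.
2. Threshold all calibrated 8-bit images at one value, and measure the positive area in each outline.
3. Pass that same mask through ImageJ's Analyze Particles, with size 1400–Infinity µm², any circularity and Show set to Masks. Omit watershed and hole filling, which would split or enlarge objects.
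4. Measure the retained area in the same outlines.
5. Summing over each rat's sections, calculate total coverage as 100 × Σ positive area / Σ region area, and clustered coverage as 100 × Σ retained area / Σ region area.
6. Compare genotypes on both in every region, allowing for litter and multiple comparisons.

The cutoff comes from 40 µm mouse sections at 10×, so tune it on pilot rat images to reject most lone astrocytes, then fix it before comparing groups.

Higher clustered coverage with flat or lower total coverage suggests focal astrogliosis, though linking it to plaques requires an amyloid co-stain. Evidence for falling totals is limited, and most laboratories report rises. Check your own result with mask overlays and neighboring settings.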